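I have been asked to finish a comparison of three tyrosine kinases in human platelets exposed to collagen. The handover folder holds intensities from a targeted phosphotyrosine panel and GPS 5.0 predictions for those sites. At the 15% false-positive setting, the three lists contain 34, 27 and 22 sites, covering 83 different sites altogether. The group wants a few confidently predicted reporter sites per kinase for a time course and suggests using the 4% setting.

Could tightening make these three harder to tell apart? Across the human proteome, it can for GPS tyrosine models. When several kinases score the same sites highly, a strict cutoff discards their unshared sites and leaves a common core. Intersection divided by union then goes up.

That requires shared sites to begin with. Here, 34 plus 27 plus 22 is 83, exactly the number of different sites, so no site belongs to two lists. Raising the threshold on the same scores only removes entries. Every intersection is already empty and must stay empty, so I have nothing to gain from comparing overlap across cutoffs or searching for a core.

I will use 4% as suggested, confirm that each kinase retains a few well-measured sites, and take those into the time course. If a list runs short, I can relax to 9% for coverage. I will label the sites as predicted reporters, because separate lists do not prove which enzyme phosphorylates them in platelets.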